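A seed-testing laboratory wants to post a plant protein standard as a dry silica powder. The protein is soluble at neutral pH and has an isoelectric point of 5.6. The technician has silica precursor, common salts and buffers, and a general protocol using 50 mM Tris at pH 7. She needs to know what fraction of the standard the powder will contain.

**What could go wrong with her protocol?** Acidic proteins may yield essentially nothing filterable in Tris. Magnesium can add visible solid yet leave most protein behind.

**What should she try first?** She should use 50 mM glycine at pH 7.4 alone, checking for pH drift. It can trap nearly all the protein.

**How will she know it worked?** Glycine is not widely validated, so she should test both buffers at 1 mL, centrifuge after an hour, and wash. The captured fraction is 1 − (protein mass in supernatant and wash)/(input mass).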